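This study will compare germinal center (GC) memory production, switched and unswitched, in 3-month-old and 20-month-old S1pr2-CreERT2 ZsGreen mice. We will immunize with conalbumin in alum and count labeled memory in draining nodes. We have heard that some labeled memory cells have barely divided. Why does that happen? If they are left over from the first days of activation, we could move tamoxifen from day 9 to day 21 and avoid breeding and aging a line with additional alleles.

**Rationale.** The cause is only partly understood. The driver is known to label activated B cells as well as GC cells. The little-divided memory cells are seldom switched and have few mutations, which suggests direct descent from activated cells, but this has not been shown directly once GCs exist, and background labeling or early GC exit could contribute.

The choice does not require a settled cause. At the same interval to harvest, tamoxifen on day 21 gives much the same mixture as on day 9, with up to about half of labeled memory little-divided. A longer interval reduces that share but does not eliminate it. We will therefore keep day 9 and breed in Vav-tTA and tetO-H2B-mCherry before aging the mice.

**Initial assessment.** Reports from different laboratories disagree, so we will assess each age group, using IgD, IgM, CD80 and PD-L2 staining against no-tamoxifen and adjuvant-only controls. We will accept the label alone if labeled memory is chiefly switched or CD80⁺ PD-L2⁺ and labeled CD38⁺ GL7⁺ IgD⁺ cells are uncommon. If not, we will sequence labeled IgD⁺ memory, treating broad, substantial mutation as support for GC origin and frequent near-germline antibodies as a mixture.

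**Procedure.** Mice will receive 2 mg intraperitoneal doxycycline on day 6, followed by six days of water containing 1 g/L doxycycline and 5% sucrose. They will receive 12 mg oral tamoxifen on day 9, with harvest on day 19. CD38⁺ GL7⁻ ZsGreen⁺ B cells will be classed as mCherry-high or mCherry-low against each animal's follicular and GC cells, respectively. We will apply neither a switched gate, which loses roughly half of highly divided memory, nor antigen bait, which can enrich little-divided cells.

**Primary outcome.** The mouse will be the unit of analysis. If both ages pass the assessment, we will compare total labeled memory counts. If either is mixed, we will compare mCherry-low counts in both and report the aged-to-young ratio of predominantly GC-derived memory, with its confidence interval.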